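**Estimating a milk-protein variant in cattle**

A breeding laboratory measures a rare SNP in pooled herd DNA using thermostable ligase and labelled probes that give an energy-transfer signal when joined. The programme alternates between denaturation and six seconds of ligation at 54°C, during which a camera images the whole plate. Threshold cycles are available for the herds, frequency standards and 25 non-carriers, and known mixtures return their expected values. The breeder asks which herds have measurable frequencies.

Most analysts would go straight to the standard curve, and here that is correct. Dye-based ligase assays add a hot reading hold that appears to permit false joining and should be minimised. This programme collects its signal during ligation, so there is no additional hold to trim.

Fit Ct = a + b × log10(frequency), then convert each herd's threshold cycle using 10^((Ct − a)/b). Call the variant detected when Ct falls more than three non-carrier standard deviations below the non-carrier mean, and report a frequency when it falls more than ten below.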